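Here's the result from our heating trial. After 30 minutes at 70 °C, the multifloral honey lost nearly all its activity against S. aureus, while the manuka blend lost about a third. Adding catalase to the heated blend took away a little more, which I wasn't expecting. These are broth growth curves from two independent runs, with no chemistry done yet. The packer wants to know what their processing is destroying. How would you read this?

The heat is most likely destroying glucose oxidase, the bee enzyme that makes hydrogen peroxide when honey is diluted. Multifloral honeys usually depend on it, and 70 °C for 30 minutes can inactivate much of it. Manuka's methylglyoxal tolerates that treatment much better, so the blend probably lost the peroxide activity of its other honey and kept most of the rest. Some loss of methylglyoxal or bee defensin-1 is also possible.

The small extra drop with catalase fits that reading, and needn't mean any peroxide activity survived. Catalase near 1 mg/mL can weaken inhibition by methylglyoxal itself, possibly by binding it. Alternatively, some glucose oxidase may have survived, and honey polyphenols can make a little peroxide without it. With two runs, it could also be noise.

Next I'd run both honeys, heated and unheated, with no enzyme, active catalase at about 0.1 mg/mL, and heat-inactivated catalase or matched BSA. Use a dilution series, a sugar control and three independent runs, since a third less growth inhibition needn't mean a third less active compound. If heated and unheated blend match once catalase is present, the loss was probably peroxide activity. If the heated blend is still weaker, something else went too. If inactive protein reproduces the extra drop, lower the catalase dose. Also run artificial honey with methylglyoxal matched to the blend, with and without catalase, including your original dose. If catalase shortens its growth delay as much as the heated blend's, the extra drop is no evidence of surviving peroxide activity.

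The quickest chemistry is to dilute each honey to about 25%, incubate at 37 °C and use peroxide strips at one and four hours. Much less peroxide after heating would support enzyme damage. Send paired blend samples for methylglyoxal too, adding diastase and HMF as standard measures of heat damage.

I'd tell the packer, "Heating at this level probably damages the enzyme behind peroxide activity, while the manuka activity appears largely to survive. We're confirming that now." Suggest trialling 40 to 45 °C for the shortest workable time, bearing in mind that this won't pasteurise the honey or delay crystallisation as well. Sample before and after their actual line, because slow cooling in bulk can add considerable heat exposure.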